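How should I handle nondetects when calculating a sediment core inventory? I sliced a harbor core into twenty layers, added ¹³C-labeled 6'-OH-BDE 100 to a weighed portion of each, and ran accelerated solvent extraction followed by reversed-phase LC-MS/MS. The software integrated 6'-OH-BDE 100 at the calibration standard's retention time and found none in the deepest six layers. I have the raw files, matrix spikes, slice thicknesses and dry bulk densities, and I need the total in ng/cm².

Best answer: Reintegrate first, because those layers may not be empty. This compound and its label partly turn into an unidentified OH-pentaBDE that elutes slightly earlier in the same transitions. Your extraction promotes the change, so a window based on solvent standards can miss real detections.

Find the product by comparing an extracted spike with a standard. Then locate both peaks in every injection's labeled channel, since sediment shifts retention. Keep only native peaks that coelute with a labeled partner and show the confirmation transition. Look for product even where the parent is missing, and flag such layers.

For all injections, calculate R = (native parent + product areas)/(labeled parent + product areas). Refit the standards against their native/labeled concentration ratios to get slope a and intercept b. Then C = [(R − b)/a] × ng of label/g of dry sediment.

Your inventory is the sum of C × dry bulk density (g/cm³) × thickness (cm). Bracket any remaining nondetects with zero and the detection limit. Report native spike recoveries too, since the total could still be nearly twofold low.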